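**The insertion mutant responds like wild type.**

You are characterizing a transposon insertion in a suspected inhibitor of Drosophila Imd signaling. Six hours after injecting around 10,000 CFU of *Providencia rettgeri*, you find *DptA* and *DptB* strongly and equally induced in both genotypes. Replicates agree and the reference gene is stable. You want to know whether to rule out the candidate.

**Cause:** This may be a false negative, because Diptericins can overlook derepression after such a strong challenge.

**Fix:** Rerun the cDNA for *Attacin D*, calibrating to infected wild type. It is Imd-specific in this infection and can reveal the excess. Substitute other targets cautiously: Toll involvement varies by stimulus and can obscure regulators that repress only transcription driven by Relish alone.

**Check:** Reports from different laboratories conflict, so include flies lacking the known inhibitor Pirk. If they do not exceed wild type, reduce the inoculum or try another transcript.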